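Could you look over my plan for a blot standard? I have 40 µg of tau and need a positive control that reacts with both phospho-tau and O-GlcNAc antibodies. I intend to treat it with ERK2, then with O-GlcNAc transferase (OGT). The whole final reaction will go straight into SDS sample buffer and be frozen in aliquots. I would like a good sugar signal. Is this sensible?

Yes, keep that order. Phosphorylating first causes trouble when you intend to enrich glycosylated tau by C8 HPLC, because that separation works detectably only before phosphorylation. Your entire reaction goes into sample buffer, so you have no enrichment to lose. Your signal depends on what OGT attaches, and heavy phosphorylation helps that along by roughly 1.4-fold.

Treat the tau with activated ERK2 and Mg-ATP for five hours at 37°C. Heat at 75°C for 15 minutes, spin, and exchange the supernatant into OGT buffer at pH 7.6. Save a little as a phosphate-only control.

Keeping the remainder as concentrated as practical, add OGT to 10 µM and UDP-GlcNAc to 10 mM. Incubate for three days at 31°C in a tightly closed tube, then add sample buffer and freeze as planned.

On the first blot, run untreated tau and the saved control beside the product. Only the product should give an O-GlcNAc signal at the tau band. Occupancy will be partial, which is fine for a qualitative positive control.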